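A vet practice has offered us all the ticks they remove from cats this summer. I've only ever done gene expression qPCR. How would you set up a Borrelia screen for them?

I would extract DNA from each tick and run a published probe qPCR for Borrelia burgdorferi sensu lato, such as the 23S assay of Courtney and colleagues (2004), with a tick 16S assay to check extraction. Unlike expression work, you need no reverse transcription or normalisation, just reliable positives and negatives.

Give the practice tubes of 70% ethanol, one per cat, and a form for date, postcode and tick treatment. Identify each tick and record its stage and engorgement. Dry off the ethanol, cut it up with a fresh blade, digest overnight with proteinase K at 56 °C and use a tissue column kit, eluting in 50 to 100 µl. For large fed females, use the front half, since blood overloads columns and inhibits PCR.

Run 2 µl in duplicate 25 µl reactions under the published conditions. With more extract, even flat ticks from hosts can block one target completely while another amplifies. This may not hold in every lab, so check your volume by spiking Borrelia DNA into 40 to 50 negative extracts across feeding stages, and go lower if any fail.

Include extraction blanks, water controls and a weak positive, and prepare mix away from extracts. Repeat late or discordant positives, and retest at 1:10 if the tick control fails. Sequencing flaB from positives gives you the genospecies, while B. miyamotoi needs its own assay.

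About 200 ticks will estimate a 10% prevalence to within roughly four percentage points. Agree beforehand that this is surveillance, because a positive tick doesn't mean that the cat is infected.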